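See bright spots in a worm neuron, and you might announce that your protein lives in condensates. But the fluorescent tag mNeonGreen makes spots there all by itself, probably by clumping, and moving it to the protein's other end may not help. An attachment can supply the very behaviour that you credit to its carrier.

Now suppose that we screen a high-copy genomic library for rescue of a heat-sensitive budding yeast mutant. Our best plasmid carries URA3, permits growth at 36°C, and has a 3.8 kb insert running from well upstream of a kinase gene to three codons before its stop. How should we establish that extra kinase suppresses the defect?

Ask whether the molecule being tested is the one you will name in your conclusion. Whenever something is joined to a protein, it can block old contacts or create new ones. Our kinase has no stop codon, so ribosomes continue into the vector. That tail is our mNeonGreen, and growth is our spots: we could credit the normal kinase with a rescue that it cannot perform.

The remedies differ, though. In the worm, you express the tag alone and try another fluorophore. Here an empty vector tells you nothing about the altered kinase, and an unrelated C-terminal epitope can reproduce the rescue, for unknown reasons, falsely confirming it.

So sequence both junctions, translate to the first stop, and record the residues lost and gained. Clone the full-length, untagged gene from wild-type DNA into the same vector, with its own promoter and 3′ UTR. Spot it beside the library plasmid and empty vector on the same plates. Call this dosage suppression only if the untagged gene rescues comparably.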